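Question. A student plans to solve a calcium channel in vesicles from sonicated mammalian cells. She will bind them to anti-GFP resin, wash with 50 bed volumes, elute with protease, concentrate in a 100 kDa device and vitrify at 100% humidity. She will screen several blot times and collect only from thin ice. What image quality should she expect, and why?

Model answer. Thick ice is the first thing most people would fear, but she is screening for thin areas and collecting only there.

The weakness is that a selective capture is being treated as a complete purification. In transmission imaging, everything in the beam's path contributes, so minor components can lower signal-to-noise without ever appearing as recognisable objects. Here they are probably remaining cellular proteins, protease and small fragments, and her device concentrates any above its cutoff together with the vesicles. She should be prepared for poor contrast, uneven distribution and vague class averages, which she might wrongly attribute to a disordered channel.

Extensive washing does not guarantee good images of these vesicles, and she should add size-exclusion chromatography. The vesicles are excluded from the beads and elute together, ahead of the smaller material. She should load 0.5 ml of briefly spun eluate on a Superose 6 Increase 10/300 at 4 °C, pool the void (typically 8.5–9 ml), concentrate to about 30 µl and vitrify without delay. The improvement can be large, although no particular resolution is assured.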